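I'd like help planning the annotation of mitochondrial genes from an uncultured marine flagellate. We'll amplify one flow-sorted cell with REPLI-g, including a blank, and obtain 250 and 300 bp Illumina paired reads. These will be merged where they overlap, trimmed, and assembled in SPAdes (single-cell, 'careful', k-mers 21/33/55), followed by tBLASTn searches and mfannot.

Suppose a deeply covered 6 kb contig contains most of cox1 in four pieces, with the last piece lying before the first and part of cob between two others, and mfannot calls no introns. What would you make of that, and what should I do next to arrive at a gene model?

My first thought is whether amplification or assembly could have scrambled an ordinary gene. The blank cannot tell me, since it lacks the template, and depth alone cannot, since REPLI-g chimeras can themselves be amplified. But those chimeras are typically scattered, minority junctions, often inversions. I would need several to dominate within 6 kb while the intact sequence vanished. That seems unlikely, and reads this long should expose SPAdes misjoins.

I also wonder about missed introns, because mfannot relies on models from better-known organisms. Yet ordinary cis-splicing could not put the last piece first, unless the contig is a circle opened within the gene, which I can check from its ends.

So I would read this as probably a real fragmented cox1, with the pieces either joined as RNA or translated separately. I would remap unmerged pairs, looking for spanning reads with varied starts and for competing junctions. Then I would check the genetic code, order the pieces against Cox1 proteins, search for missing segments, and inspect the flanks for split introns. I would annotate a provisional four-piece model, seeking a second cell to confirm the arrangement and cDNA to establish any joining or editing.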